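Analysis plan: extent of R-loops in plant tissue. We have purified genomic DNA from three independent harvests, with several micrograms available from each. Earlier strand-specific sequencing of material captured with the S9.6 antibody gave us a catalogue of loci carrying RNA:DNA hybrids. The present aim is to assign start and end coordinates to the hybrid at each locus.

A quick map from restriction-digested DNA would overstate R-loop lengths and report many restriction sites as boundaries. Substituting S1 nuclease risks shifted edges and a less faithful strand-specific map. We will therefore use mung bean nuclease, which removes the displaced strand and cuts the hybrid–duplex junction while largely sparing the hybrid.

1. Digest each sample with 5 U in 100 µl overnight at 37 °C.
2. Extract with phenol-chloroform and sonicate to about 250 bp.
3. Immunoprecipitate with S9.6 and sequence a single-stranded DNA library.
4. Call boundaries at pileups of read starts, since sonication contributes scattered ends.

We will accept the map if RNase H pretreatment erases the signal and a parallel restriction library shows the same loci and strands. Nuclease peaks should usually be shorter, with far fewer edges within 5 bp of restriction sites.

The dose applies to TaKaRa enzyme on Arabidopsis DNA, so a different supplier or DNA load will require titration around 5 U. Coordinates will be reported as averages across cells.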